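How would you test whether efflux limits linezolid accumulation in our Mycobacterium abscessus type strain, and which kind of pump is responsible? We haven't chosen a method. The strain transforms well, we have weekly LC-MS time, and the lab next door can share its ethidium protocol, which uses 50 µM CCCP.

The tempting route is to borrow an inhibitor that works on a convenient probe and apply it to your drug. But what works for a probe may not work for other molecules, which leaves a negative answer uninterpretable.

Here, CCCP can increase ethidium and leave linezolid untouched, for reasons still unknown, despite genetic support for a pump from a proton-driven family. You might wrongly infer ATP-driven export, or no export.

Since your strain transforms, start with inducible CRISPR interference across transporter families, including a non-targeting guide. Deplete for 18–24 hours and fix half of each culture in 4% paraformaldehyde for one hour. Give both halves 20 µM linezolid for four hours, wash twice in the cold, and run LC-MS. If depletion raises accumulation in live cells alone, suspect efflux, and if in both, suspect permeability. Then complement, expecting only transport-competent protein, and not an inactive mutant, to bring the level down.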